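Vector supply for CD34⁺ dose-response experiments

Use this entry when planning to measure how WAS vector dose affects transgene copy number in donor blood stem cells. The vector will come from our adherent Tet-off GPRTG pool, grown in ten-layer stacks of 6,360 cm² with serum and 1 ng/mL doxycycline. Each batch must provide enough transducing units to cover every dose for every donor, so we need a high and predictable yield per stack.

1. Seed about 1.27 × 10⁸ cells per stack, which gives 2 × 10⁴ cells/cm².
2. Grow them for 96 hours in 1 ng/mL doxycycline. The drug holds production off while the cells expand.
3. **Drain and add doxycycline-free medium with no rinse in between.** This is the step that matters most. You may have been taught to wash out residual drug, but this pool induces with medium changes alone. Washing reduces its total infectious yield and widens the differences between stacks, which could leave a dose series short.
4. Do not substitute a gentle rinse. The reason for the loss has not been worked out, and careful handling would not help if abrupt drug withdrawal is responsible.
5. Replace the medium at 24 hours and discard that collection, since production is still starting.
6. Harvest and refeed daily from 48 hours. Titer the pooled vector so that doses can be set in transducing units per cell.

If your batch sheet lists a PBS rinse at induction, strike it out before you begin.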